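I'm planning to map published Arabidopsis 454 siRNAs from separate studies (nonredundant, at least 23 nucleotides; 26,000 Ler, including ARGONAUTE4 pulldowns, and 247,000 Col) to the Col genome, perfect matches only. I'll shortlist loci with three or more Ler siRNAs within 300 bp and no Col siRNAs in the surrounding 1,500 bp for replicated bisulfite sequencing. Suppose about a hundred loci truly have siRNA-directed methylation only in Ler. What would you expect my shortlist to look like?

Perfect-match mapping suits reads from the reference accession, because it assumes that their source sequence is present and identical. Ler mostly meets that condition in shared sequence. At roughly one substitution per 200 bases, about 90% of 24-nucleotide reads still match. Losses will be greater in divergent repeats, and Ler-only insertions will be missed or represented by related Col copies. This chiefly reduces completeness.

A presence-or-absence comparison also assumes enough depth for absence to mean something. Three siRNAs sounds slight, but they are distinct, clustered sequences, and absence is required in the collection that is 9.5 times larger. An equally active locus yielding three Ler sequences would yield roughly 28 in Col, even before allowing for the wider window. Nonredundant counts do not scale exactly, and some Ler triplets will be lucky draws, but even an expectation of five gives zero less than 1% of the time under simple sampling.

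ARGONAUTE4 enrichment or tissue differences would therefore need to produce a bias approaching tenfold at many loci to dominate the list. That may happen occasionally, but the length filter already restricts both collections largely to the 24-nucleotide class that ARGONAUTE4 binds.

The likeliest result is a modest shortlist, roughly some tens of loci, strongly enriched for real Ler-specific siRNA production and often near transposon remnants or intergenic repeats. It will miss the weakly expressed and divergent members of the hundred and include some false leads. Bisulfite sequencing, with primers fitting both accessions, should confirm greater Ler methylation, including CHH methylation, at many of the candidates.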